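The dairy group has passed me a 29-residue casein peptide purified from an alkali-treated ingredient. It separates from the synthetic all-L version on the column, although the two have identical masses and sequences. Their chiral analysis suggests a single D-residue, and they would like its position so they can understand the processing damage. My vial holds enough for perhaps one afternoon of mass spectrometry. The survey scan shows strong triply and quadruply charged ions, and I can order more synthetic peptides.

My instinct is to take 3+, hoping that tightly held protons will keep the two forms distinct. That could waste the vial. A lower charge can cover the whole sequence yet say nothing about the site, so a handsome reference spectrum proves little. The case for 4+ comes from just one lipidated peptide, and casein may behave differently.

I will therefore order an epimer with its D-residue at position 15 and run it against the all-L version at both charges. I want a gain in y14²⁺ or y13²⁺, from cleavage one or two bonds beyond that residue. Whichever precursor shows this more clearly gets the real sample.

Then I need twenty HCD spectra apiece, beginning at 20% normalised collision energy. I will convert intensities to fractions of all matched b and y signal, subtract the all-L fractions, and t-test each y²⁺ difference. Two separate reference runs should cancel. The biggest significant increase, at y(n), points to residue 29 − n or its predecessor, and I will give the group about three candidates. If I see nothing, I must report the position as unresolved, because inversions away from the middle can escape detection.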